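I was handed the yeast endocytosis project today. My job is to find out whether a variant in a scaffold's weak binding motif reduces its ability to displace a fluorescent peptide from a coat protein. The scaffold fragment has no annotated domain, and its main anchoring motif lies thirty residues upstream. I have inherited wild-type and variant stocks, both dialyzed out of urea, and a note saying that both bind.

That note may only tell me that the anchor works. If local structure lines up the two motifs, urea could have disrupted it for good, leaving both stocks poor at the pocket and hiding the variant's effect. I will remake both cold, without denaturants, and compare each one's competition constant at that pocket with its overall dissociation constant, measured without washes. The two should be close where the motifs cooperate well. Evidence for such damage is thin, so I will titrate the old stocks alongside to see whether they suffered.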